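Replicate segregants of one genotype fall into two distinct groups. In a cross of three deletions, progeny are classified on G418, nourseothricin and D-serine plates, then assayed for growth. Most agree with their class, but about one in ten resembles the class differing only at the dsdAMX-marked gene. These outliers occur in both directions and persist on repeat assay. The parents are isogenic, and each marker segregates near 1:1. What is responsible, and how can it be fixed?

The likeliest cause is misscoring on D-serine, which can be much less reliable than antibiotic selection. Heavy inocula, stored nitrogen or cross-feeding may let noncarriers appear positive, while true carriers may grow weakly enough to be missed. Errors in both directions preserve the 1:1 ratio and persist because the strain stays mislabeled.

Test the outliers and several conforming segregants by PCR for both the cassette junction and the intact ORF, using the stocks you assayed. If PCR contradicts the plates, reclassify all progeny by PCR and reanalyze, since miscalling one in ten shrinks that gene's estimated effect and interactions by about a fifth. Dilute spots of purified colonies on ammonium-free D-serine medium may score better, but trust them only once they match PCR across your genotypes, because parental controls can look right while progeny are miscalled.

If PCR confirms the plate calls, suspect a second mutation, acquired during transformation, that causes the phenotype and lies roughly 10 cM from the marker. Failure of the wild-type gene to complement would support this. In that case, remake the deletion and repeat the cross.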